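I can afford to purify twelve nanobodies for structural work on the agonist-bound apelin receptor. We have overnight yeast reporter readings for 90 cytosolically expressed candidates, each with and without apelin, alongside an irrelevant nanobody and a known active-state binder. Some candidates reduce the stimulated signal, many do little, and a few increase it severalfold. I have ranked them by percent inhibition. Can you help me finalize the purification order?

Hold the order and rerank the candidates according to how your known binder behaves. Provided it was expressed in the same format, calculate its background-subtracted ratio to the irrelevant control, separately without apelin and at maximal apelin. Do the same for every candidate.

Ranking by inhibition could put your best structural reagents last. A coexpressed stabilizer can lift stimulated output twofold to more than tenfold while leaving baseline alone, apparently because extra surface receptor more than compensates for blocking G protein. Other pairs inhibit, and enhancement is thinly documented, so your benchmark matters.

If it enhances, favor candidates with roughly twofold or greater stimulated output and unchanged basal output. If it inhibits, favor the suppressors. If it is ambiguous, divide the twelve places between both groups.

Before ordering, retransform the shortlist, test an unrelated receptor, and measure whether enhancers increase surface receptor. Reporter gain is not a measure of affinity, so require an agonist-affinity shift from each purified nanobody before committing it to structural work.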